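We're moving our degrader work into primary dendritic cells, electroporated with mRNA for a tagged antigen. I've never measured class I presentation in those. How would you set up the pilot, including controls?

I'd use a T cell readout, since antibody staining may be too insensitive. For mouse cells, put SIINFEKL in the antigen and use OT-I cells. For human cells, use HLA-matched, epitope-specific T cells.

Electroporate 2 to 10 µg of modified mRNA per million cells, rest for an hour, then add DMSO or degrader at 10, 100 and 1,000 nM. At 4 and 8 hours, measure antigen, viability, class I and CD86. Wash, lightly fix and quench parallel cells, then coculture overnight for IL-2 or interferon gamma.

Include irrelevant mRNA, an inactive degrader analog and a peptide titration with and without degrader. Split one electroporation across treatments, and favor the lowest workable mRNA dose, because saturated T cells hide any gain. With mouse cells, remember that cereblon-based degraders may work less well.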